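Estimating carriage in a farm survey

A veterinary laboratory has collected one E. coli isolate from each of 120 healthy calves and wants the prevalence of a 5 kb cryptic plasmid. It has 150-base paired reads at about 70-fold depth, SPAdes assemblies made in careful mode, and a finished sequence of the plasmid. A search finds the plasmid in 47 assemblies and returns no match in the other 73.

Map the trimmed reads of all 73 apparent negatives before calculating prevalence. Routine assembly sometimes drops a complete plasmid from contigs and graph alike, although the reads could reconstruct it. Something like one plasmid in twenty or thirty may disappear, but the evidence is narrow and this plasmid could behave very differently. Thus 47/120 is a lower bound.

Use the plasmid plus the isolate's own assembly as the mapping target, which exposes shared sequence as ambiguous. Then calculate two quantities.

Breadth = covered plasmid bases / plasmid length

Relative depth = median plasmid depth / median chromosomal depth

Test these measures on established carriers and negative controls, since no standard thresholds exist. Accept an isolate when breadth approaches one and depth falls in the carrier range. Matches restricted to mobile elements are insufficient, and weak signals call for PCR on the sequenced extract. Seek supporting contigs with plasmidSPAdes, remembering that it misses plasmids at chromosomal depth.

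Add the new carriers to the 47 and divide by 120. Report the clear negatives as "not detected in the reads".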